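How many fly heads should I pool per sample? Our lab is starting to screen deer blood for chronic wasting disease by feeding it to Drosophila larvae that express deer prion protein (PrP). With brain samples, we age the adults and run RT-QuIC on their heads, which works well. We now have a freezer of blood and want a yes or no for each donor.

Best answer: Keep the flies alive and watch them climb. Infected brain causes both seeding and illness, but infected blood speeds climbing decline and death without detectable seeding, so your plan would miss infected donors.

Add 250 microlitres of blood, diluted 1:100 in buffered saline, to food holding third-instar larvae. Expose PrP flies and non-PrP flies carrying the same driver. Include buffer, uninfected blood and blood from a confirmed case, matching anticoagulant, fraction and storage. Move adults to clean food at 25 °C.

Repeatedly tap down three vials of 15 age-matched, mated females, counting fixed zones after a fixed delay. Calculate (N + top − bottom)/(2N), where N counts all flies, and fit each vial's slope against age. Record deaths three times weekly for a log-rank test.

A sample is presumptively positive if decline is significantly faster than with uninfected blood in PrP flies only. Earlier death supports this, and negative fly RT-QuIC never overrules it. No cutoff is validated, so confirm positives independently in donor material.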